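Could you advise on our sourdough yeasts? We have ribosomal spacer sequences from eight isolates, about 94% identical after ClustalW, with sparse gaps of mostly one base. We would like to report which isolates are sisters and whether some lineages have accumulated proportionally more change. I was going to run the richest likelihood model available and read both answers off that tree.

I would use two analyses, because your questions can favor different gap treatments.

For sister relationships, treat gaps as missing. ClustalW sometimes packs unrelated bases into one column, and a per-column indel model mistakes them for homologs. Even among sequences this close, that can consume all its advantage in branching order and leave it marginally behind.

For proportional change, fit the indel model too. Its error on a score including relative branch lengths can stay about a tenth smaller. Confirm your gap lengths first, since runs of three or more are overcounted and can spoil that benefit.

These expectations have only narrow simulation support. To verify them, simulate spacer-like families, delete the gaps, and repeat your ClustalW run, matching your identity and gap content afterward. For each treatment, count correct topologies. Separately, scale true and inferred trees to mean branch length one and take the square root of the summed squared branch differences, counting absent branches as zero. Bootstrap over simulated trees, and let the realigned results choose a treatment for each question.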